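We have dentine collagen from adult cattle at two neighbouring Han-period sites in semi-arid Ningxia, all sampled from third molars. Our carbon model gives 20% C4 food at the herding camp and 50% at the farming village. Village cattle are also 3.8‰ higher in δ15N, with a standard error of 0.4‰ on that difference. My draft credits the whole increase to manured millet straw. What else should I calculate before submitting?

Work out how much of that increase uncultivated forage would produce. In your region, wild C4 herbs can average about 2.3‰ above coexisting C3 herbs in δ15N, with species spanning roughly 1–5‰. Crediting everything to manure risks overstating its effect.

Multiply this offset by your 0.30 difference in C4 intake, then subtract. If the forages differ in nitrogen content, use the C4 share of dietary nitrogen instead. The default predicts 0.7‰ and leaves 3.1‰. Even a 5‰ offset leaves 2.3‰, while zero or negative offsets leave at least 3.8‰. Put an interval on the residual that combines your standard error with uncertainty in diet and offset.

Your excess looks likely to survive, making manuring a reasonable candidate for that portion. Discuss drier grazing, dung-enriched pasture and physiology too, and measure charred millet if you have any.

The offset has not appeared consistently across laboratories. Check yours using plants growing together on unmanured ground, or the slope of δ15N against C4 fraction in Han-period wild herbivores.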